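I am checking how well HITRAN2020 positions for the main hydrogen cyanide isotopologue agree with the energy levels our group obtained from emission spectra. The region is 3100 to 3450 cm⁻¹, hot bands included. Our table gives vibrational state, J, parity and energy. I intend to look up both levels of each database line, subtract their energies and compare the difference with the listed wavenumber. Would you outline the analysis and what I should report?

Your upper-level lookup relies on the branch letter, which is wrong for a large share of these particular lines. An accurate line near J = 10 would appear about 30 cm⁻¹ off if its upper J were wrong by one. Establish each line's identity first.

Obtain the parent list named by the reference codes, noting which positions are empirical. Put intensities on a common temperature and abundance basis. Match fully assigned lines on exact lower state, position within 0.005 cm⁻¹ and intensity within twofold, leaving branch, upper J and upper parity out. Confirm that matches stay unique as those limits change.

For conflicting labels, compute E″ + ν and see which allowed level in your table, at J″ − 1, J″ or J″ + 1, it reaches. After ruling out your parser, store the repaired branch and parity beside the originals.

Now do your lookup, with no wavenumber window, so real discrepancies survive. Report relabellings, position differences and unmatched lines separately. Plot absolute residuals logarithmically against wavenumber, before and after. Label errors should disappear from strong and weak lines alike.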